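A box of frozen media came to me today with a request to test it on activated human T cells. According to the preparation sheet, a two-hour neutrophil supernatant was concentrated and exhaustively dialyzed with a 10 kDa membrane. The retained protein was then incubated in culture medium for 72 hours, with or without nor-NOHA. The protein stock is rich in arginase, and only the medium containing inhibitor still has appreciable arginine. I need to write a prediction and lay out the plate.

The two-hour collection makes me pause. Used whole, a supernatant that young can boost proliferation despite its arginase, because neutrophils release a stimulant in minutes and arginine depletion takes two or three days of conditioning to outweigh it.

But this preparation was exhaustively dialyzed. The stimulant passes a 3 kDa filter, so it should have left through the membrane while arginase stayed behind. The retained enzyme then had three days to act, and the arginine measurements show that it did. I will predict suppression in the usual way.

My plate needs both prepared media, the depleted medium plus 1 mM arginine, and controls for fresh medium, inhibitor alone and no arginine. I will activate for 48 hours, label with thymidine for 16 more, and express counts relative to each donor's activated cells in fresh medium. I expect little division in the depleted medium and recovery toward control where arginine was protected or replaced. If that happens, I can attribute the suppression to arginase.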